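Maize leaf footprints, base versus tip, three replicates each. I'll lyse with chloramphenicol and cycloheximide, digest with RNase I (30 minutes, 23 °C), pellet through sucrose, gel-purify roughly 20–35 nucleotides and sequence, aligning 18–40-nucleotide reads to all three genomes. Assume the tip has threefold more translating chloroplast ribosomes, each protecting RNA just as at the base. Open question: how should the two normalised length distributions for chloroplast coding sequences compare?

The obvious expectation is that the curves overlap. Threefold more ribosomes supply more footprints, but protection sets their length, and normalisation removes the difference in number.

Could the gel cut create a false peak near 35 nucleotides? It may trim the longest footprints and steepen the upper edge, but excluded fragments are lost and do not pile up at the boundary. Both tissues also start with the same lengths and receive the same cut, so any trimming is shared. Small differences in excision should appear as replicate scatter.

The expectation holds. Base and tip should give essentially superimposable distributions, mostly within 20–35 nucleotides, with the same peak positions.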